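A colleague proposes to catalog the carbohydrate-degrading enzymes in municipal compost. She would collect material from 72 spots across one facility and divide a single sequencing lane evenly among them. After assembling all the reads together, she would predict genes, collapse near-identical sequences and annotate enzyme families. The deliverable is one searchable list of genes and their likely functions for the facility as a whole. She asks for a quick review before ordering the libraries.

Dividing a lane this finely deserves a second look when contigs are to be sorted into genomes by coverage. With total depth held constant in simulated communities, CONCOCT, MaxBin and MetaBAT sort less accurately as samples become more numerous and thinner. The picture is not the same in every lab, which is why anyone planning that step should rehearse it on simulated reads.

Her plan has no such step. Genes are called directly on the pooled contigs, and the list does not say which organism carries them, so binning accuracy never enters her result. What matters is whether a gene collects enough reads across the whole lane to assemble, and the assembler sees the whole lane however many libraries contribute to it. Sampling widely also helps the list represent the entire facility.

She should make the ordinary checks on read quality, the share of reads mapping back to the assembly and the proportion of complete genes. I recommend approving the plan with all 72 spots.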